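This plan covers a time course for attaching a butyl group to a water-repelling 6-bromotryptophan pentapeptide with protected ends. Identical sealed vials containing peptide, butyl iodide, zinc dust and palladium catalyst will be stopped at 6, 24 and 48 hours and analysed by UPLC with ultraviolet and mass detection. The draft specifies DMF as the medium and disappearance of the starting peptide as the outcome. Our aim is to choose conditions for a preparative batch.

The peaks at each time arise from three fates of the peptide: Negishi coupling, loss of bromine, or no reaction. When a hydrophobic peptide dissolves poorly in DMF, the last two tend to dominate. A time course in DMF alone could therefore reflect poor dissolution, while counting debromination as progress.

We will first inspect the peptide in DMF at working concentration, without zinc. If dissolution is incomplete, the main series will use anhydrous 3:2 DMF/DMSO, with a second series in 3:1. DMSO supplies solubility and is compatible with the coupling, but it will remain the minor component because neat DMSO is expected to give less product. Some residual solid will not disqualify 3:1.

Support for these ratios is narrow, so we will include a neat DMF control and hold concentration, iodide loading and temperature constant.

At 220 nm, we will divide each of the three peak areas by their sum. We will select the solvent and time giving the largest product fraction, targeting 80–90% with under 10% debromination. A shortfall will prompt checks of solubility and dryness before any increase in reagents.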